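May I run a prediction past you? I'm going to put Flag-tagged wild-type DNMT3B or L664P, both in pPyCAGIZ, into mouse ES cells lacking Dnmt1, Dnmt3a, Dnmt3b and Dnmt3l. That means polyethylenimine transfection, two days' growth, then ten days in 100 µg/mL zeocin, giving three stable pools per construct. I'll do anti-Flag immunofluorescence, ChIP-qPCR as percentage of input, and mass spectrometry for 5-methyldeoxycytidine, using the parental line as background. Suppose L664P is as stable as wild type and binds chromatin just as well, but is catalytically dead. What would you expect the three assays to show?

Let's start with what these assays usually rely on. Global methylation measurements normally use cells in which DNMT1 maintains abundant marks. Our cells lack both that maintenance and stimulation by DNMT3L, so could wild type look dead too? It would have to leave almost no methylation. But an active DNMT3B isoform works without DNMT3L, and continuous CAG-driven expression keeps replacing marks lost through replication. Against a nearly zero parental background, mass spectrometry should detect even a small fraction of normal methylation.

We also normally compare binding on similar chromatin, whereas here only wild type restores methylation. That could feed back on recruitment, but DNMT3B can bind through histone marks and DNA without prior methylation, and we are taking binding as equal. Flag detection and formaldehyde crosslinking don't require catalysis.

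So we expect similar nuclear Flag staining for both constructs, with cell-to-cell variation in the pools, and similar ChIP percentages of input at bound loci, above the parental background. Mass spectrometry should separate them. Wild type should give clear 5-methyldeoxycytidine, probably below normal ES-cell levels, while L664P stays at parental background, since there is no endogenous active DNMT3 for it to assist.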